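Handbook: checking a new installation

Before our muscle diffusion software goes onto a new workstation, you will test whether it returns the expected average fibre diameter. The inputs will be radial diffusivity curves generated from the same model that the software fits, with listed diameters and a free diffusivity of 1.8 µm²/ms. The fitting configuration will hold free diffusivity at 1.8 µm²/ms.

The fixed free diffusivity here is exactly the value that generates the curves. Diameters come out too small when it is set too high, and too large when it is set too low, which matters in tissue, where the truth is unknown.

1. Keep it at 1.8 µm²/ms, because the correct value leaves average diameter essentially unbiased.
2. Fit every curve as usual, since there is no uncertain setting to explore.
3. Compare mean fitted and listed diameters, because individual estimates can scatter. Accept the installation if the means agree.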